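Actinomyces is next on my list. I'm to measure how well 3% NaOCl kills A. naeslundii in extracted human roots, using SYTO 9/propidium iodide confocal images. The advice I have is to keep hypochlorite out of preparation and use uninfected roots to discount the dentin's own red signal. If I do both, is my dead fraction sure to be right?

No. Dentin exposed to NaOCl and EDTA stains red without any organism, so changing species won't spare me an inflated ratio.

The preparation is workable: saline between files, sonically activated 17% EDTA, then ultrapure water. But my NaOCl treatment brings background back. Estimating it from uninfected roots and excluding it is only the first thing to try, with no standard criteria behind it.

I'll prepare without NaOCl, treat and image uninfected roots identically, and score only red that I can distinguish from theirs. I'll reserve infected roots for culture to settle killing where the signals merge.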